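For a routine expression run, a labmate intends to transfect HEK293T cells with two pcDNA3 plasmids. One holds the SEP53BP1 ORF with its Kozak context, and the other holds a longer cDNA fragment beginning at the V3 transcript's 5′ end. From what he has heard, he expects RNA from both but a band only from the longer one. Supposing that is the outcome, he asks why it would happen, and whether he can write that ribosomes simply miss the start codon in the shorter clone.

His expectation is right, but the cause is unsettled, and he should not present skipped start codons as the explanation. The short clone makes abundant RNA and no detectable protein. Roughly 400 nucleotides of native leader bring up a band, even while adding an upstream ORF and a competing AUG.

Some things are firm. Upstream translation is unnecessary, because the leader works without its AUGs. The particular sequence matters, because an unrelated AUG-free leader matched for length and GC content gives no gain. Yield also falls in steps as the native leader is shortened from its 5′ end.

The leader might help ribosomes recognize the start, or it might make more of the mRNA available for translation. The AUG-free native leader does reduce the product of a downstream AUG, which would fit his idea. However, the unrelated leader appears to do so too without increasing microprotein. Less leaky scanning can't be assumed to produce a rescue.

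The practical choice doesn't depend on resolving this, and his plan needs these changes.

1. He should keep the V3 leader at full length and turn both upstream AUGs into GCG. This yields more than either planned construct.

2. He should give all the plasmids the same 3′ end. An extension tagging the overlapping frame lets the short clone make a little protein and erases the intact leader's edge.

3. He should transfect the new plasmid alongside the short clone and empty vector, then assay both RNA and protein. Extracts can't stand in for cells here, because shorter leaders win in them.

4. He should show that mutating the microprotein's start codon removes the band.

He should write that the native leader raises yield in a sequence-dependent way, and use its AUG-free version for the run.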